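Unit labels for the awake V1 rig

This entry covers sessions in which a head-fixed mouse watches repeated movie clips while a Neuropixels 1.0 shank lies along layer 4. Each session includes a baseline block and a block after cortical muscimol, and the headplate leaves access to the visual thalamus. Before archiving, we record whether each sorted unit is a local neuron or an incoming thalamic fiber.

1. Keep faint, multipeaked clusters, because routine cleanup removes axons.

2. Inspect all-channel raw averages, clipped near 5 µV. Flag brief spikes trailed by a second peak longer than 1 ms on over 10 channels, because spike width alone cannot identify a fiber.

3. Analyze only stable units in nearly silenced regions, since poorly inhibited neurons also go on firing.

4. Divide each muscimol rate by its baseline and compare with adjacent cells. **Never require an unchanged rate.** Thalamic fibers may keep only a fifth of their activity, so that requirement would label them cortical. They stand out because local neurons keep just a few percent. Neither figure is a threshold.

5. Finish with tetrodotoxin in the visual thalamus (100 nL, 100 µM) where possible, because muscimol alone cannot prove origin. The fibers should fall silent.

6. Enter flagged units with residual firing as putative, and upgrade those that pass step 5. Leave contradictory cases unlabeled to protect both groups.

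7. Log how much firing confirmed fibers kept. Experience varies between labs, so verify the pattern on this rig.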